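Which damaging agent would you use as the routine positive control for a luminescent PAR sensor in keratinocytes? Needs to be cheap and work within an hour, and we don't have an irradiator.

I'd use hydrogen peroxide. It costs almost nothing and usually induces PAR within 5 to 15 minutes. If yours is a WWE split-luciferase sensor, start at 25 to 50 µM for 30 minutes, because higher doses can suppress the light and make a working sensor look dead. Run one twofold titration from about 3 to 200 µM, going higher only if the signal is still rising, since the effective dose depends on the sensor and cell density, and keratinocytes clear peroxide well.

Equilibrate the cells with substrate, take a baseline, add peroxide from a freshly made 10x stock, and read every two minutes for 45 minutes. Use pyruvate-free medium or HBSS with glucose, because many keratinocyte media contain pyruvate, which destroys peroxide. Keep calcium at your usual level. Choose the lowest dose giving a strong response. Wells pretreated with 1 µM olaparib for 30 to 60 minutes will confirm that the rise depends on PARP.

If peroxide proves too transient or variable, MMS at about 0.25 to 1 mM for 30 to 60 minutes generally gives a steadier response, though it needs handling as a carcinogen. For a small window with either agent, adding 1 µM of the PARG inhibitor PDD00017273 should help the signal accumulate.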